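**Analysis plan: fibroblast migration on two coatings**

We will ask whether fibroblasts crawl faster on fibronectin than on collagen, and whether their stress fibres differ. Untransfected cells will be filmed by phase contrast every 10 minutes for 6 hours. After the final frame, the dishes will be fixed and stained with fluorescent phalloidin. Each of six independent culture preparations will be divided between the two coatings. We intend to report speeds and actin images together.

**Effect of labelling.** Speeds need a reporter-free comparison when they come from living cells carrying an unchecked actin probe. In Drosophila pupal fat body, for example, GMA-GFP and Utrophin-GFP can change speed while giving good images, and such probes are a risk in other cells. Our fibroblasts will carry no probe during filming. Phalloidin is added after fixation and cannot influence movement already recorded, so no additional control group is needed.

**Speed.** We will track cell centres, correct or remove faulty tracks, and divide each path length by its duration. The frame interval and track-length rule will be identical for both coatings. Speeds will be averaged for each coating within each preparation.

**Actin.** Staining and exposure will be chosen for clear images and then held constant. Stress fibres will be scored blind to coating and summarized in the same way.

**Reporting.** We will treat preparations as paired replicates and report the mean difference between coatings with its 95% confidence interval, using the speeds as measured.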